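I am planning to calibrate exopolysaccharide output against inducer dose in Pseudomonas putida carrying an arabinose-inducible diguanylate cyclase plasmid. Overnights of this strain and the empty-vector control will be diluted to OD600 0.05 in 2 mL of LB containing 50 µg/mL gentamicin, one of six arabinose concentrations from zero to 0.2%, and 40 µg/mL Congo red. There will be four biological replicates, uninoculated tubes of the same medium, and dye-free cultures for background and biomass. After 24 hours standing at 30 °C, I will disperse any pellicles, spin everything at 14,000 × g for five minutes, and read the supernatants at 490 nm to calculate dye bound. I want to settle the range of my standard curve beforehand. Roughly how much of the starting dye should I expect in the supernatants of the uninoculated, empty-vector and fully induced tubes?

An uninoculated tube retains all its dye only if the dye stays soluble through incubation and centrifugation. Arabinose is neutral and should not interfere, and a day at 30 °C should cause little chemical breakdown. LB colour and bacterial pigments can contribute absorbance, but your dye-free cultures cover those.

Gentamicin is more troublesome. Congo red carries two negative sulphonate groups and readily stacks into aggregates, while gentamicin carries several positive charges near neutral pH. Your concentrations correspond to about 57 micromolar dye and 100 micromolar antibiotic, so there is more than enough positive charge to pair with all the dye. Such oppositely charged molecules can form insoluble complexes, which your spin would pellet just as it pellets stained cells. The salt in LB weakens the attraction, but it also encourages dye stacking, so I would not rely on it for protection.

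If that happens, all three kinds of tube will lose dye without needing any polysaccharide. Against a fresh standard, even the empty vector would look like a strong producer. Against the incubated blank, induction would seem to do little, because little soluble dye would remain to be captured. Subtraction cannot restore that lost range, and growth changes the pH and available binding surfaces, so the loss need not be equal across tubes. Your dose response could flatten for purely chemical reasons.

My working expectation is therefore substantial loss even in the uninoculated tubes, perhaps leaving half or much less, with the empty vector similarly low and the induced tubes only somewhat lower. I am more confident of the incompatibility than of that fraction, which charge arithmetic cannot supply.

Make the standards span zero to 40 µg/mL in gentamicin-free LB, with several points below 10. Before the main experiment, incubate and spin sterile dye medium with and without gentamicin. If the antibiotic produces a red pellet, grow the cultures without dye and stain the washed cells and matrix afterwards in antibiotic-free buffer.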